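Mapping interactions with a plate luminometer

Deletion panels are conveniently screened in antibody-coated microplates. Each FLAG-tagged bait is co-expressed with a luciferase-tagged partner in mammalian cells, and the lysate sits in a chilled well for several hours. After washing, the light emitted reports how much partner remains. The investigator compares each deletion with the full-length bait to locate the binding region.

A dim well can mean that the bait was destroyed during capture. Deletions sometimes expose degradation signals, and neither chilling nor a conventional cocktail reliably stops the proteasome. Expression measured at lysis misses this loss, while dividing by a nearly absent bait gives meaningless ratios.

To protect the panel, supplement the cocktail with fresh MG-132 at 20 µg/mL in every lysate and diluent, including controls. This dose derives from limited experience with truncated Oct4, so establish the need in pilot wells with and without inhibitor, matching the DMSO. At the start and end of capture, collect both liquid and well-bound protein in sample buffer and blot for FLAG and the partner. Survival, the final signal divided by the first, should be near one. If it is not, shorten capture or adjust the inhibitors. Rescue does not identify the protease, because MG-132 also inhibits calpains and some cathepsins.

Since baits can alter partner expression, report bound over input luminescence, minus the partner-only ratio, at similar bait capture. Where DNA provides the capture surface, choose a site configuration that supports recruitment.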